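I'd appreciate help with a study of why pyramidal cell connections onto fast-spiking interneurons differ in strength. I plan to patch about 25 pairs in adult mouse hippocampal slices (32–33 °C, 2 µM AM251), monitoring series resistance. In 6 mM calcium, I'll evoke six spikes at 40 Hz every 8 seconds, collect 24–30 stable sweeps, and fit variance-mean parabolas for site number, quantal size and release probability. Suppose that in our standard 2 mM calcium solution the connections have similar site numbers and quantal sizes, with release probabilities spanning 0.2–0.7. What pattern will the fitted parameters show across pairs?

Let's follow release probability from the terminal to the fit. It starts at 0.2–0.7 in 2 mM calcium, but we measure in 6 mM. Release rises steeply with calcium and cannot exceed one, so weak connections gain much more than strong ones. As a rough illustration, a tenfold increase in release odds turns 0.2–0.7 into 0.71–0.96. Most of our 3.5-fold difference disappears before we record anything.

The train then depletes vesicles, usefully tracing out the parabola. Its initial slope gives quantal size and its curvature gives site number, but neither retains the original probability. With 24–30 sweeps, each variance is uncertain by roughly 27%, so fitted site numbers and quantal sizes will scatter in opposite directions even when the true values match.

We should therefore see high, bunched first-pulse probabilities, roughly 0.7–0.95, with broadly similar but noisy site numbers and quantal sizes. We could wrongly conclude that probability contributes little to strength. To recover it, we record each pair in 2 mM first, then wash in 6 mM for the fit. Dividing the 2 mM mean first response, including failures, by fitted site number times quantal size gives the probability we want.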